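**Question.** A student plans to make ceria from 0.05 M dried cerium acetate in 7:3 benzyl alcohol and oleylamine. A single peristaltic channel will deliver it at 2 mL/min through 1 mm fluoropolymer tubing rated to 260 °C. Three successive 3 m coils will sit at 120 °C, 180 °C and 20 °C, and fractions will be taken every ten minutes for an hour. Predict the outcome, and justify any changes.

**Model answer.** The obvious concern is whether plastic tubing will survive the baths, but its rating exceeds the hotter one by 80 °C.

More significant is that one unbroken liquid stream generates particles within a long, fine channel. Wherever this happens, the particles have access to the entire wall, and any that accumulate obstruct those arriving later. In this plan the stream is the organic precursor, and the vulnerable stretches are the heated coils. This mixture clogs them when fed by itself. Instead of six equal fractions, the student should expect delivery to falter or stop, and might wrongly decide that the chemistry cannot be transferred to flow.

The student should introduce water at 1.5 mL/min through an unheated T-fitting and deliberately allow it to boil in the coils. This prevents the clogging, probably because the vapour propels droplets of precursor, which remain liquid and go on reacting. No back-pressure regulator should be added, as holding the water liquid might defeat its purpose. The outlet must be open, secured in a vented receiver and shielded in a fume hood.

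The revised reactor should give uniform, non-agglomerated fluorite single crystals about 6 nm across, similar in shape to the batch product but twice the size. Each fraction should supply roughly 160 mg of washed powder, and their masses should be compared to confirm steady operation.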